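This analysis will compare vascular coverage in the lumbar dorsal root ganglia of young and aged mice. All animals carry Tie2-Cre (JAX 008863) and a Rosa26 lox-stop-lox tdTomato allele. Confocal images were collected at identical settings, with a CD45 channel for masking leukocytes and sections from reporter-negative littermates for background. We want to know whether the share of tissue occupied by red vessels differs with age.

Reporter area is a suitable measure here. It becomes misleading with constitutive Cdh5-Cre (JAX 033055), which recombines in nearly all dorsal root and nodose neurons, probably during embryonic development, while sparing sympathetic stellate neurons. These animals carry Tie2-Cre, which leaves dorsal root neurons unlabeled, and the CD45 mask handles labeled leukocytes. We will therefore set one threshold from the background sections, apply the mask, and divide the remaining red area by ganglion area. Sections will be averaged within each mouse, and ages compared with the mouse as the experimental unit.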